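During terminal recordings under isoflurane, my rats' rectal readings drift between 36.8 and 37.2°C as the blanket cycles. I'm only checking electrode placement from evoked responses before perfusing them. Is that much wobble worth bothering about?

No, 36.8 to 37.2°C is good control, and that wobble is normal for a blanket cycling on and off. It may shift latencies very slightly, but it won't change your judgment of whether the electrode is in the right place. Keep the settings and note the range in your records.

If a response looks weak or changes between runs, I'd check these in order:

1. Look at anesthetic depth first, because isoflurane suppresses evoked responses, particularly cortical ones. Hold it steady, usually around 1.2 to 1.5% after surgery, provided there is no withdrawal to a toe pinch.
2. Let the tissue settle for a few minutes after moving the electrode, then repeat the same stimulus and compare averages.
3. Watch for hum or spikes that coincide with the heater switching. If unplugging it briefly removes them, improve the grounding or put a grounded shield over the blanket.

Temperature would deserve attention if it stayed below about 36°C or climbed past 38°C, in which case check first that the probe hasn't slipped out. Taping its lead to the tail prevents that.

If you're using metal electrodes and want histological confirmation, make a small marking lesion after the last recording, then deepen the anesthesia for perfusion.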